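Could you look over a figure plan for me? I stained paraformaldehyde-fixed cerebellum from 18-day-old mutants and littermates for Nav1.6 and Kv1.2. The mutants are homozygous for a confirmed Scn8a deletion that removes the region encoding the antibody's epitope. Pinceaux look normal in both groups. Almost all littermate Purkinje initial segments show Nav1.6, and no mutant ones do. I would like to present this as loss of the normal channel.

Your reading is sound. A deficit in paraformaldehyde tissue normally needs confirming with glyoxal and a better antibody, because an epitope that is present can go undetected. Your mutants cannot make that epitope, so there is nothing to unmask, and the littermates show that the stain works.

Keep these sections. Count Nav1.6-positive segments as a percentage of those located by Kv1.2, and plot one point per pup. Show both genotypes at identical imaging settings, state the deletion in the legend, and report the loss as planned.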